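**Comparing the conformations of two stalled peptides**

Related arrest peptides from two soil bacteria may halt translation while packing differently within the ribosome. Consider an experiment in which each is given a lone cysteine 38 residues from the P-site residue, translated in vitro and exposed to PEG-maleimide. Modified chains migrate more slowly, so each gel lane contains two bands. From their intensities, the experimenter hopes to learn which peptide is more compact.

The upper band forms when the reagent reaches the cysteine. As the cysteine is moved out of the tunnel, labelling rises to an incomplete plateau whose height depends on the construct. An extended peptide can plateau at roughly half the level of a compact one, so equating weak labelling with burial can invert the comparison. Compaction must be read from where the rise occurs.

Prepare cysteines at five-residue intervals from 20 to 45, adding sites if either end of the curve has not flattened. Label isolated complexes under identical conditions and calculate shifted/(shifted + unshifted) after subtracting background. Divide each series by its own plateau, then report the interval in which it passes one half. The peptide with more protected residues is more compact.

As a guide, extended chains protect residues into the low twenties and compact chains into the low thirties. These ranges rest on a single peptide, so include compact and extended references. Verify also that RNase release makes protected sites reactive. One position alone establishes only accessibility.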